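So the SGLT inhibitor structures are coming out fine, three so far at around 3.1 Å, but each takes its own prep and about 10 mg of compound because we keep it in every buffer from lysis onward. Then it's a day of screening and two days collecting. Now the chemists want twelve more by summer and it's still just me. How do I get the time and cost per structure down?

Make one large prep, split it, and add each inhibitor just before freezing. Even tight inhibitors can often load onto purified transporter, so they needn't be in every buffer. A 50 µL aliquot at 200 µM takes about 5 µg of compound. Don't economize by dosing only at lysis, since the site can be empty after drug-free columns.

1. Late loading doesn't work for every protein, so validate it with an inhibitor you've already solved. Add two to three times the protein concentration, with sodium present and DMSO at or below 1%, incubate for one to two hours on ice, spin and freeze. Comparable ligand density means you can switch.
2. If the apo protein is unstable, purify with phlorizin, which is cheap and comparatively weak, then exchange during the last step. Check the density carefully, as their sugars share a site. Failing that, split the membranes and use about 1 µM of each nanomolar inhibitor throughout.
3. Rank compounds by thermal shift, and ask the chemists which ones answer distinct questions. Close analogues may only need docking.
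4. Freeze four to six complexes per prep, three grids each, using your established conditions, and screen them all in one day.
5. Reprocess a quarter and a half of an old dataset to see when the pose becomes clear. Collect only that much, using beam-image shift and live processing with your existing references.

If half the data suffices, twelve structures become two or three preps and about 15 microscope days instead of 36.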